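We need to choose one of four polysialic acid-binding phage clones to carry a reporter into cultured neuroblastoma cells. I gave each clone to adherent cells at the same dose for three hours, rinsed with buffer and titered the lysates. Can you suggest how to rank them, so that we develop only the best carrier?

Your ranking could reward sticking, since surface phage also makes plaques. Acid may harm cells without clearing it, and proteases leave some infectious. Repeat the exposure, then displace bound phage with three five-minute incubations in fresh medium containing 1 mg/mL polysialic acid at 37 °C. Wash five times with PBS. Rank clones by lysed titer minus the titer of identically handled, unlysed cells. Removal may differ between clones, so confirm that each unlysed titer is a small fraction of its lysed partner, and add rounds if it is not.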